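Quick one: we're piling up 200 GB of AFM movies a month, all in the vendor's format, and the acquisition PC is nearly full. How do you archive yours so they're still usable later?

I'd keep the vendor files untouched as the master record, store them in two places off the acquisition PC, and make open-format copies of the movies you analyse. At 2.4 TB a year, storage is cheaper than the time spent deciding what to delete.

1. Use institutional research storage if it's available, since someone else maintains it. Otherwise, a NAS with four 12 TB drives in RAID 6 gives about 24 TB, enough for at least five years including exports. Turn on snapshots.

2. Keep another copy in a different building, on institutional tape or in cloud storage, because RAID alone isn't a backup. Cold cloud storage is cheap, but check retrieval fees.

3. Copy finished sessions nightly with robocopy or rclone, outside imaging hours. Avoid mirror or sync modes, which would erase archived files when you clear the PC.

4. Store SHA-256 checksums with each session, verify both copies before deleting anything, and try restoring a session once a year.

5. Export to 32-bit floating-point TIFF stacks with unflattened heights in nanometres, which ImageJ and Python both read. HDF5 is better if you want several channels in one file. Keep MP4 and AVI for talks, since they normally lose the height calibration.

6. Put a JSON or text file beside each export with pixel size, frame times, scan direction, probe, setpoint, sample, buffer and the times of any additions. Name folders by date, operator and sample, and keep a searchable index with one row per session.

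7. Archive the vendor's software installer and any format documentation too. Check whether Gwyddion or NanoLocz opens your files, as an independent reader is good insurance.

To free space today, copy the oldest months to two external drives, verify them, and clear the PC to at least 20% free. Before exporting in bulk, compare one height profile with the vendor's software, because a wrong scale factor is easy to miss.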